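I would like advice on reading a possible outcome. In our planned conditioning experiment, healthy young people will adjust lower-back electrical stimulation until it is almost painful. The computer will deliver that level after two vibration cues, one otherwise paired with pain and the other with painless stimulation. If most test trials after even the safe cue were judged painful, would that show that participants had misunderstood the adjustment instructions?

Blaming the participants would mistake an expected result for carelessness. In this design, a train self-set just below threshold hurts on roughly three quarters of test trials and is mostly painful after either cue. Having control during adjustment might matter, as might the test context.

Pilot your final stimulus with computer delivery among the conditioning trials, and aim for about half painful answers averaged over cues. If you get far more, start by trying two pulses or a lower adjustment target. Neither is assured, so pilot again and adopt the setting that holds near half.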